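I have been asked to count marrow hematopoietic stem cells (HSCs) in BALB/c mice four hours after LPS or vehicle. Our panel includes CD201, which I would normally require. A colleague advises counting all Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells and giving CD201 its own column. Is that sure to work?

Yes, for keeping both cell numbers and CD201 changes visible, though that gate isn't proven more accurate. In young adult wild-type C57BL/6 mice, four hours after 35 μg intraperitoneal LPS, its total holds while CD201 drops, so requiring CD201 produces apparent depletion.

I can't assume steady totals in BALB/c. I'll co-stain at least four mice per group and compare LPS-to-vehicle count ratios for that gate, with CD201 added, and with CD201 replacing Sca-1. If they differ, I'll report each and test gate-dependent conclusions by transplantation. Otherwise, I'll follow my colleague's advice.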